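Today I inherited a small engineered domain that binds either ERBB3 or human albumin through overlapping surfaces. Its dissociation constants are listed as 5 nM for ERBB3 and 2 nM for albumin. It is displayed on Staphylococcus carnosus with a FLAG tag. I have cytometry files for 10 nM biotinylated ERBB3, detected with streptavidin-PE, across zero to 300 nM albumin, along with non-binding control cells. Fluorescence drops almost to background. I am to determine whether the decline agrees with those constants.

The albumin series ends at 300 nM, about two thousand times below the plasma level. At hundreds of micromolar, albumin can lift the signal of target binders while negatives stay flat, and I would need an unrelated ERBB3 binder throughout to establish the baseline. These samples are nowhere near that range. This domain also binds albumin tightly and cannot hold both partners, so collapse is the expected response. I can use a standard competition analysis.

1. I will gate single cells consistently and extract median PE and FLAG signals. I will check that display is steady and that the non-binding cells remain at background.

2. I will subtract background, divide by display level, and normalize each value to the albumin-free sample.

3. I will check the cell numbers, volumes and incubation time. The model needs equilibrium and free concentrations, and cells can deplete a ligand supplied at a few nanomolar.

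4. I will calculate occupancy = T/[T + Kt(1 + A/Ka)], where T is free ERBB3, A is free albumin, and Kt and Ka are their respective dissociation constants. Without albumin, occupancy should be 10/15, or two thirds. Dividing each prediction by that value puts it on the same scale as my data.

5. I will overlay prediction and measurement. The signal should halve at A = Ka(1 + T/Kt), which is 6 nM, and reach about 2% of its starting value at 300 nM. The midpoint matters most, since many different constants would give a final point near background.

If the curves agree within experimental uncertainty, I will report that the decline is consistent with mutually exclusive binding at the listed affinities. If the midpoint is displaced, I will revisit depletion, equilibration and the conditions under which those constants were obtained.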